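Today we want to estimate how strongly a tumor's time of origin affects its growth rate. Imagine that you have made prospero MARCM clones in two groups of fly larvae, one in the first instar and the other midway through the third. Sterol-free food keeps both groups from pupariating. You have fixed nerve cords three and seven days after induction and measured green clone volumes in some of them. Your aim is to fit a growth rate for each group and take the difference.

Before fitting anything, ask whether green volume means the same thing in both groups. Early clones usually contain Chinmo-positive cells and keep growing. Late clones become quiescent-like within about a week, and many of their neuroblasts lose GFP although they still contain Miranda. Your fit would exaggerate the difference, and it could give a stable tumor a negative growth rate.

So we find the cells without the reporter. Stain cords from both times for Miranda, GFP, DNA and phospho-histone H3, and image them whole. Now comes the step that matters most. Search the Miranda channel, with no GFP mask. Treat each contiguous three-dimensional cluster of surplus Miranda-positive cells as a clone, and count all its members. Leftover green is only supporting evidence. Induction must be sparse enough to keep clusters apart.

Leave out normal neuroblasts, whose solitary, predictable positions you learn from controls of the same age and diet. Appearance will mislead you, because old normal neuroblasts also shrink and sprout extensions. Accept nuclear Miranda as positive, and report totals with and without doubtful cells.

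Next, calculate f, the number of green cluster neuroblasts divided by all cluster neuroblasts. GFP alone misses the share 1 − f. Each group and time needs its own value, since no universal correction exists.

If totals hold while f falls, the label is fading. Extensions and scarce mitoses support quiescence. If totals fall as well, test for death and differentiation.

This cluster rule has not been verified by independent lineage tracing, and it misses clones without extra neuroblasts. Check that uninduced animals lack clusters and that both counts agree in young clones. Also track clusters per cord, including completely dark ones.

Finally, take each group's mean Miranda counts per clone, N3 and N7, and compute its net daily growth rate as ln(N7/N3)/4. Those are the rates to compare.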